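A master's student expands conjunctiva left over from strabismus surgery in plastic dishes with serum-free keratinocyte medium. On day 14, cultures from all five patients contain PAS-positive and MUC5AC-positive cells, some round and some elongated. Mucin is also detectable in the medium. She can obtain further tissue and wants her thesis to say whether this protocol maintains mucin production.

Question 1. What can she conclude so far?

She knows that mucin is present and being released. Both can continue when MUC5AC mRNA is undetectable and the full-size protein is almost gone, perhaps because cells draw on earlier stores. Showing ongoing production requires following cultures over time against each patient's uncultured cells.

Question 2. What should she do with the next specimens?

She should freeze RNA and protein from dispase-isolated epithelium immediately, then collect explant-free sister outgrowths on days 7 and 14.

The central measurement is MUC5AC RT-qPCR. Her ΔCq is the MUC5AC Cq minus the average for stable genes such as CYC1, ATP5B, RPL13A and TOP1. With near-perfect efficiency, retained expression equals 2^−(ΔCq cultured − ΔCq fresh), so a ten-cycle rise leaves about a thousandth. An absent signal is credible only if the references and fresh-cell target amplify.

Next, she should measure lysate and supernatant mucin by UEA-1 lectin assay, per total cell protein, over identical collection periods. Because UEA-1 is not MUC5AC-specific, she also needs a MUC5AC blot of reduced lysates from a 3–8% Tris-acetate gel. She should quantify the smear around 500 kDa and higher per microgram, without relying on persistent 100–200 kDa bands, MUC2 or MUC6.

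Finally, she should tally round and elongated positive cells separately and add CK13 and MUC1 stains. These squamous markers may suggest fading goblet identity but cannot prove it.

Question 3. Which outcome would support her protocol?

Quantifiable transcript, a clear smear, storage and secretion must all hold through week two, without a collapse from day 0. Staining without transcript fails, however much secretion exceeds storage, and failure is likely under her conditions. The evidence is thin, so she must set tolerances from sister dishes and minimums from pilot donors. A decline could reflect either goblet cell shutdown or overgrowth by neighbors.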